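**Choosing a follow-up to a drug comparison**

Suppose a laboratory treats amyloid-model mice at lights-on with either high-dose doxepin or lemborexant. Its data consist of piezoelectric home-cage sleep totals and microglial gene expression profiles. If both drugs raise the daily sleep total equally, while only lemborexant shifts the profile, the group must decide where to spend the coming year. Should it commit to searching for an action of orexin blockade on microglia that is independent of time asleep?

Before committing, test the sleep match by EEG/EMG under both drugs. The proposed project assumes that duration has been eliminated, and piezo totals cannot establish this. Scoring based on movement and breathing overstates sleep more under high-dose doxepin than under lemborexant in such mice, particularly during darkness. The microglia could be responding to different amounts of sleep.

The check requires an implanted subset and 5 days of recovery. Each mouse receives vehicle and both drugs in balanced order, at the experimental doses and time, for 3 days each. Washouts must clear each drug, with 3 days as a starting point. Piezo recording runs alongside. Wake, NREM and REM are scored in 10-second epochs and summarized by hour and lighting phase. Piezo sleep minus EEG sleep gives the bias for each mouse, treatment and phase.

The match stands only when the confidence interval excludes a between-drug difference in EEG sleep that is substantial beside the gain. A wide interval calls for more mice. For a clear mismatch, first try adjusting doses by EEG, then recheck. Treat the microglial effect as independent of duration only if it persists at confirmed matching doses.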